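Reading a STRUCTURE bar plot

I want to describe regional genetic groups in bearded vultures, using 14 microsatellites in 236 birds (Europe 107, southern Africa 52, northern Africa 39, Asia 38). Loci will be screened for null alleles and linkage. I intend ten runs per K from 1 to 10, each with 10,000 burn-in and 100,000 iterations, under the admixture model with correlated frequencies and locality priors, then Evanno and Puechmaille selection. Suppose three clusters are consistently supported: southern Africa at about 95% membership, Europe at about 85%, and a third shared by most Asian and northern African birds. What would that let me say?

Let's ask whether the model could have drawn these groups for us. Allowing admixture doesn't force it: if populations are discrete, the estimated mixing shrinks and memberships approach one. Southern Africa at 95% shows that the model can do this. Locality priors are likewise weighted by how informative the locations prove, so they are unlikely to invent such strong separation.

Next, we have unequal samples, and that effect doesn't cancel. Europe's 107 birds define a cluster more easily than Asia's 38 or northern Africa's 39, and smaller samples can get merged. Puechmaille selection reduces this problem, and nearly forty birds each should reveal a strong split, although fourteen loci could miss a subtle one. That limits what we say about the third cluster without undermining the other two.

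So we can report three main genetic groups among the sampled birds: a sharply distinct southern African group, a largely distinct European group, and a group shared by Asia and northern Africa. Those last two regions are unresolved by these markers, which doesn't establish that they currently interbreed. Europe's remaining 15% could reflect gene flow, shared ancestry or assignment uncertainty, so we shouldn't read it as a migration rate.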